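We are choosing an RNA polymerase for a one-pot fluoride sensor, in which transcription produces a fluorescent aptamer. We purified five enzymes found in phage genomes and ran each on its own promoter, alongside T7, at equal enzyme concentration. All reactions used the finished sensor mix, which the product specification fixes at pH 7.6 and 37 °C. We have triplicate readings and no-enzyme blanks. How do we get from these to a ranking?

A polymerase's signal reflects both the enzyme and the pH at which it worked. For enzyme i, write the reading as F(i) = B + k × Y(i, pH), where B is the blank, Y is the aptamer yield and k is its brightness.

Subtracting B leaves k × Y. In a shared buffer and within the reader's linear range, k cancels on division by T7:

Relative yield = [F(i) − B] / [F(T7) − B].

This ratio holds at the pH tested. Trouble arises when it is taken as the best an enzyme can do. Some phage polymerases peak sharply near pH 6.5, so T7 buffer can understate them roughly two- to sixfold. When the buffer can be changed, pH 6.5 therefore belongs in the first screen.

Here the product must run at pH 7.6, and the readings came from that very mix. Y(i, 7.6) is exactly the quantity wanted, and an optimum elsewhere could never be used. Average the triplicates, calculate the ratios and rank them as they stand, treating differences within replicate scatter as ties.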